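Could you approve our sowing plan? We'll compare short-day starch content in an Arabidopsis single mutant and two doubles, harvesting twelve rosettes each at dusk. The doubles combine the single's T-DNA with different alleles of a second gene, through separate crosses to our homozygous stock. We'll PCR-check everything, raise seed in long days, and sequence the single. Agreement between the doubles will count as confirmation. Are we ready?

Your two confirmations share an ingredient that will be inspected in neither. Agreement can't exclude a fault inherited from a common source, and testing a third descendant helps only if that source was uniform.

Both doubles could have received extra genes beside the shared insertion while the single did not. If those genes affect starch, the doubles would agree beautifully, and you would attribute the change to your second gene.

A large rearrangement can be present beside a T-DNA in some lines and absent in their relatives, probably because a PCR-homozygous stock can contain several structures. This is documented at just one locus, but it means that matching bands, healthy long-day plants and a clean single mutant aren't sufficient.

Add long reads for both doubles, from the seed lots you'll sow. Assemble each line's locus independently and scan several hundred kilobases either way for depth near 1.5 or 2 times the genome median. Also sow the parental stock in short days and look for distinct classes. For your confirmation, start a double using an independent allele of the shared gene.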